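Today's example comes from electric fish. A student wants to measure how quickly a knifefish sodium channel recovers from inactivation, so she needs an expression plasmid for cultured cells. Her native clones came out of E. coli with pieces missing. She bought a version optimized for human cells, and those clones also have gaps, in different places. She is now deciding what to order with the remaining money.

Such clones probably arise because something in the DNA burdens bacteria, letting cells with deletions take over. Optimizers aim at expression, so another routine order could preserve the trouble. She should resynthesize the gene to encode the same protein with DNA as unlike the original as possible. She picks each synonymous codon for greatest difference from the directly sequenced cDNA, removes new repeats and promoter-like motifs, and switches the supplier's optimizer off. This has worked for frog channels but is not guaranteed in fish, so she must regrow the plasmid and sequence it completely.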